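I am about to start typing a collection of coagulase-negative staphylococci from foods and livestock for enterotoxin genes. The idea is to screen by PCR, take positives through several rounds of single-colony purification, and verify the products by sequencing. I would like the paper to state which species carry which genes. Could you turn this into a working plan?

A table drawn straight from those results risks crediting species with genes they don't carry. With sea, seb, sec and seh, these staphylococci can produce faint but authentic amplicons when the target is a thousand to millions of times below a carrier's level, or even undetectable by qPCR. Purification removes the trace from some isolates, while others retain it after five rounds. Sequencing the product reveals nothing about its starting amount, so put your effort into measuring that.

First, keep the PCR screen to find candidates, and obtain a verified carrier for every gene.

Second, set up a pilot plate with new DNA preparations from a handful of candidates. Assay the target and tufA, which occurs once per genome, by qPCR in duplicate at 100 ng per well. Run the carrier, a noncarrier, an extraction blank and a no-template control alongside.

Third, accept the plate only if the three negatives are free of target and the bacterial extracts give normal tufA curves. If a negative shows target, decontaminate and start over.

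Fourth, make the comparison on which the paper will rest:

Delay = (target Cq − tufA Cq) in the isolate − (target Cq − tufA Cq) in the carrier.

A delay close to zero, or negative, identifies a carrier. As an informal guide, chromosomal sec carriers sit within about one cycle of the reference. A delay of around ten cycles or more means roughly a thousandth as much target at most, so that isolate is not a carrier. Neither is one with no signal. For delays in between, pick several single colonies and test each.

Finally, extend the assay to all candidates. For genes beyond the four above, inspect the spread of delays, because the groups may separate less neatly. A whole-genome sequence containing the gene will serve in place of qPCR.

In the paper, name a species as carrying a gene only where an isolate passes one of those two tests, and call everything else a PCR signal.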